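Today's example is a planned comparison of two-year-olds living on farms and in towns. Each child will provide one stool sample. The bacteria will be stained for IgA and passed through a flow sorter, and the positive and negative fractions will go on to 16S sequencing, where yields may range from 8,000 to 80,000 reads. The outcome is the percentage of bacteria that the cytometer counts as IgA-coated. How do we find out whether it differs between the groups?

Those read counts may remind you of a problem. When we calculate IgA Index profiles from sequenced fractions of young children's stool, the profiles vary with the raw read imbalance between fractions, even after rarefaction. For that outcome, we would record the imbalance and show models with and without it.

But look at where today's number comes from. The cytometer produces it before any library exists. Nothing that happens on the sequencer can change it, so the ordinary analysis is right. Let's go through it.

First, handle all the samples alike, and spread farm and town samples across staining days, so that residence isn't tangled up with the day's reagents or instrument settings.

Second, identify bacterial events with a consistent gating strategy, and set the IgA-positive boundary using a negative staining control. Whoever draws the gates should not know where the children live.

Third, divide each child's IgA-positive bacterial events by all of that child's bacterial events, and multiply by 100. You now have one observation per child. Counting thousands of cells makes that observation more precise, but your sample size is still the number of children.

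Fourth, plot the percentages by residence and staining day. Look for skew, and go back to the cytometry plots for any odd values.

Fifth, fit percentage ~ residence + staining day + age + sex, and inspect the residuals. If values crowd toward either end of the scale, a logit transformation or beta regression of the proportions is a standard choice.

Finally, report the estimated farm-versus-town difference with its confidence interval. Keep every child whose cytometry passes quality control, including those whose libraries later sequence poorly, because their percentages are still valid.

For this question, then, compare the percentages as usual and leave read depth out of the model.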